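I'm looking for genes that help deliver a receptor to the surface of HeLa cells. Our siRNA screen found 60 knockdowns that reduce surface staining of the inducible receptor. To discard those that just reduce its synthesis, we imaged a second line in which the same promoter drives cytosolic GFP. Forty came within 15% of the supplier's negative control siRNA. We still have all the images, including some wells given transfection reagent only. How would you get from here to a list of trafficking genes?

Check the supplier's control against cells without siRNA and against a second, unrelated control before accepting the forty. A negative control can silence a host gene by accident. If that lowers GFP, knockdowns that reduce synthesis just as much will look normal. Evidence on how often this matters is limited, and yours may be fine.

1. Search both strands of the control, if its sequence is available, for 19-nucleotide matches to human transcripts. Prefer controls with none. Because siRNAs also act through shorter seed matches, a clean search does not settle the matter.

2. Compare your reagent-only wells with the control wells, provided they were induced identically. Then run a small plate containing untreated cells, reagent alone and both controls at equal doses, repeating it independently. This comparison matters most.

3. Calculate each control's ratio to untreated cells, with a confidence interval across experiments. Use GFP intensity per cell alongside percent positive, which can miss partial dimming. If everything agrees well within your tolerance, your filter stands. If both controls fall equally, suspect a general treatment effect and keep a dose-matched baseline. If just one falls, replace it.

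4. If the original is the low one, multiply each hit-to-control ratio by the control's ratio to untreated cells. For example, with a control at 0.75, a hit scored as 0.92 would really retain 0.69. Treat this as provisional, and repeat both the GFP and surface assays against a validated control, since an off-target could disturb trafficking too.

5. Titrate the inducer to learn how much lost expression measurably reduces surface staining, and put your cutoff below that. Confirm the survivors with non-overlapping siRNAs and rank them by residual GFP change.

Your final calls should hold against either clean control. Until then, describe the forty as similar to one siRNA whose neutrality has not been tested.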